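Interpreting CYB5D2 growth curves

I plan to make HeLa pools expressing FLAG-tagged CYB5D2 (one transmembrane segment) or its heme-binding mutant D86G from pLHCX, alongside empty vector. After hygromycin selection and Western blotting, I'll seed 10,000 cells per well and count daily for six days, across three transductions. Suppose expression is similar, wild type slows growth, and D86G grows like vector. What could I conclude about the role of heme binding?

The key detail is that D86G is a loss-of-function substitution in a membrane-associated protein, so it could lose activity by misfolding or going to the wrong compartment as well as by losing heme. How likely is that here? The substitution lies in the heme-binding domain and leaves the transmembrane segment intact, so altered targeting is not expected. Badly folded membrane proteins are also commonly degraded, and your mutant accumulates as well as wild type. That doesn't exclude a subtle structural change, but it makes a gross defect a less likely explanation than the heme-binding defect the mutant was chosen for.

The comparison is otherwise well matched. All pools undergo the same transduction and selection, three independent pools guard against clonal quirks, and normal growth with D86G argues against a simple burden from overexpression.

You could conclude that CYB5D2 overexpression slows the expansion of HeLa cells in a D86-dependent way, which is good evidence that heme binding is required for the effect. The counts measure net growth, so describe it as growth suppression, which could involve slower division or more death.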